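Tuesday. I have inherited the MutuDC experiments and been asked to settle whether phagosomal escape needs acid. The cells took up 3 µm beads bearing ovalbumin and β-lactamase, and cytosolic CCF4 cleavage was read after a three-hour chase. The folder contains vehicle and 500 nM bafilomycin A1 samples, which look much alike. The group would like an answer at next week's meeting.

I should measure acidification and add an ammonium chloride arm before answering. Bafilomycin could be leaving a mild pH drop sufficient for escape, so this folder only argues against needing strong acidity.

The evidence elsewhere is inconsistent, which means testing our MutuDCs. I'll read matched pHrodo beads across all three hours, dividing the rise from baseline under drug by the rise under vehicle. The base stays in throughout, at the lowest dose preventing any rise, with CCF4 performance checked. If only the base blocks escape, mild acidity may matter, though swelling or altered trafficking could also explain it.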